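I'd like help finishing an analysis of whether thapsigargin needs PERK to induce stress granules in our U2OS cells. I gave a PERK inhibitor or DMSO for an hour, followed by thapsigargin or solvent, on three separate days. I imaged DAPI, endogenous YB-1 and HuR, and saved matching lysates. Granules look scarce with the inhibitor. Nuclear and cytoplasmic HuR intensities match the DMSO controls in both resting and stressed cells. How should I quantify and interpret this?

Granule loss becomes hard to assign to a drug's target when the drug also moves nuclear RNA-binding proteins into the cytoplasm. Actinomycin D does this to HuR and TIA-1. So does an hour of 5 μM C16, which can remove most granules without reducing eIF2α phosphorylation, even when the stressor mainly uses a kinase other than PKR. Your HuR distribution matches DMSO both at rest and under stress, so that shift is absent and the ordinary analysis applies.

1. Outline nuclei with DAPI and cytoplasm with YB-1. Detect granules using the same settings for every condition, with the sample labels hidden.

2. For each cell, subtract the surrounding cytoplasmic YB-1 intensity from the mean granule intensity, and multiply by total granule area. Record the fraction of cells containing granules as well.

3. Summarize each condition within each day. Compare inhibitor with DMSO under thapsigargin, keeping samples paired by day, and report the difference with its confidence interval. The days are your replicates, because cells on one coverslip share their handling.

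4. Use the unstressed wells to establish the baseline and confirm that the inhibitor alone leaves cells attached and healthy.

5. Blot the saved lysates for phosphorylated and total eIF2α, and assess PERK activation by its phosphorylation or mobility shift. Thapsigargin should raise both readouts, and an effective inhibitor should blunt both.

6. Read the images and blots together. If PERK activation, eIF2α phosphorylation and granule signal all fall, report that the results support a requirement for PERK signaling in thapsigargin-induced assembly.

State the concentration and exposure time in the figure legend, as you would for any inhibitor. You can complete the analysis with the images and lysates you already have.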